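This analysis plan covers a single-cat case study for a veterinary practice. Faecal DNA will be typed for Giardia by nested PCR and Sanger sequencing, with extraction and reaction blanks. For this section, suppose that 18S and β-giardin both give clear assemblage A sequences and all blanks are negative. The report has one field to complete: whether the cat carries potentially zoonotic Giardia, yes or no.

Matching loci can mislead when both show a host-adapted assemblage and are taken to exclude A and B. Cats typed as F at these two genes, for instance, can yield B at glutamate dehydrogenase.

Here the match is on A, which is itself potentially zoonotic, and two concordant loci suffice to establish its presence. A third might add B to the record, but could not turn the answer into a no. We will therefore finish typing at two loci and enter "yes", citing assemblage A at 18S and β-giardin.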